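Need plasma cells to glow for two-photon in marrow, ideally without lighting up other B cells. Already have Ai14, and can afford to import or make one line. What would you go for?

I would import BCMA:Tom, a direct tdTomato reporter restricted to antibody-secreting cells that needs no cross or tamoxifen. Avoid constitutive BCMA-Cre with your Ai14: expect the whole mouse to glow, probably because BCMA is briefly transcribed in 4- to 8-cell embryos and recombination is permanent. Constitutive Prdm1-Cre also labels many other lineages.

1. Check specificity by flow for CD138, TACI and B220.
2. Excite tdTomato at around 1,040 to 1,100 nm, using the second harmonic signal from bone as a landmark.

To follow a cohort instead, cross Jchain-CreERT2 to Ai14, which is bright enough to image through calvarial bone. Give 2 mg tamoxifen daily for three to five days, wait about a week, and include an untreated mouse. Redose to capture newly formed cells. Expect some labeling of plasmablasts and germinal center cells, although the latter are normally absent from marrow.

Blimp1-YFP is better if your laser is weak above 1,000 nm, but it is dimmer and marks some T cells.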